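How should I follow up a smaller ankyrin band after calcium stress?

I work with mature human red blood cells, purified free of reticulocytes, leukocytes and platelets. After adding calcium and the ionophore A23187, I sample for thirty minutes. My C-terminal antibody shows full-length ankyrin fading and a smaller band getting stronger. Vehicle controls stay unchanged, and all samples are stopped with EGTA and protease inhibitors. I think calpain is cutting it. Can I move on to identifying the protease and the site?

Yes, proteolysis is the right working interpretation here.

The time to hesitate over this pattern is when the cells could be making the smaller protein afresh. Fibroblasts with damaged DNA, for instance, can transcribe FRNK from a promoter inside the FAK gene while losing FAK by another route. The proteins share a C terminus, so the blot imitates cleavage. In that setting, you would check that the small band depends on the parent before hunting for a site.

Your mature red cells have neither nuclei nor ribosomes, and you have removed the blood cells that could synthesize protein. They cannot induce a short ankyrin isoform, so promoter analysis and transcription inhibitors would add nothing. Go ahead as follows.

1. Establish calcium dependence. Compare ionophore plus calcium with ionophore plus excess EGTA. Chelation should prevent both band changes.
2. Pretreat with a cell-permeable calpain inhibitor, such as calpeptin, and repeat with a chemically different one. Look for preservation of ankyrin together with loss of the small band. These inhibitors are imperfectly selective, so protection alone does not name the enzyme.
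3. Blot for calpain-1 autolysis over the same time course. Load equal cell equivalents and, if you prepare ghosts, keep the soluble fraction, because fragments may leave the membrane.
4. Digest purified ankyrin with calpain-1 and calcium, including enzyme-free and EGTA controls. See whether the product migrates with your cellular band.
5. Enrich both products and identify their N termini by Edman sequencing or mass spectrometry with N-terminal labeling. Matching ends are much stronger evidence than matching sizes.
6. Alter that region in recombinant ankyrin and repeat the digest. Calpain often tolerates single substitutions or cuts nearby, so a short deletion may be more informative.

Inhibitor protection in cells, together with the same cut in the purified reaction, would give you good grounds to attribute the fragment to calpain.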